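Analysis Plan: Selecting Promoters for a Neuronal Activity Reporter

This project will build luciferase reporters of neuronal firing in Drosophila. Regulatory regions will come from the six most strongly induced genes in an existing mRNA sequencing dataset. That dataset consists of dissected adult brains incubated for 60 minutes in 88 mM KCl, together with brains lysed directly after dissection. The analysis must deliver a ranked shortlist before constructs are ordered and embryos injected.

Ranking will wait for new samples harvested after 90 minutes of continuous KCl, with time-matched saline and fresh controls. Potassium induces activity genes later than optogenetic or thermogenetic firing does, so the existing one-hour data could lead us to build stress reporters.

Because the best time is not firmly established, we will also sample 60 and 120 minutes if material allows. We will rank genes against matched saline once hr38 is clearly induced and heat-shock genes no longer dominate. Only candidates confirmed with a second stimulus will be cloned.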